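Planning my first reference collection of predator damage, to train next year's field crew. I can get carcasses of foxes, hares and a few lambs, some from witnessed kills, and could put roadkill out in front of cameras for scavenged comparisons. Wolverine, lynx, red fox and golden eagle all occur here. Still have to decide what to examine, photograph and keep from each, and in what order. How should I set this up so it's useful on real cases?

Build it around cases where you know what happened, and process them all exactly as the crew will process real ones. Label each as witnessed kill, filmed scavenging or inferred, and use only the first two as standards. Record who fed afterwards and for how long, since one carcass often carries several species' marks.

Work from the evidence most easily lost. Photograph the scene, tracks, blood, plucked fur and any covering, then both sides of the carcass with a scale and ID. Swab wounds for saliva DNA before handling, drying duplicates in paper envelopes. Before moving a fox's head, note whether the jaws are closed, then look inside, since a fox that bites an eagle may retain feathers after its wounds are eaten. Photograph any in place and store them dry for identification, apart from ground feathers. This sign's reliability is unknown, so check your scavenged foxes too. X-ray if you can, then skin completely and photograph the hide's inner face and the matching tissue. Record bleeding and the position, size and spacing of punctures, then open the body and check fat, marrow and disease. Use gloves and masks, and freeze foxes at minus 80°C for a week after sampling if Echinococcus occurs locally.

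Keep the swabs, frozen tissue, hide and damaged bones. Clean bones with beetles or warm water maceration, since boiling and bleach damage them. Tanning distorts holes, so trace them onto clear film first. Borrow predator skulls and an eagle foot for comparison, expecting some overlap in canine spacing.

Aim to show the typical contrasts: neat throat bites from lynx, crushing neck or back bites and dismemberment from wolverine, repeated small bites and sheared parts from fox, and deep talon punctures with plucking from eagle. On foxes, check the nape and shoulders for talon wounds even if the skull is intact. Feeding eagles can also sever ribs, so look for tooth marks before blaming a mammal. Five or so examples per predator is a reasonable start, with neighbouring projects' verified photographs filling the gaps.

Examine and X-ray roadkill before putting it out, because collision injuries bleed too. Stillborn lambs make cleaner controls, where baiting rules allow. Stake carcasses down, record video, and retrieve them after about one, three and seven days, protecting a few with mesh to show decay alone.

Finally, hold back a quarter of the cases for a blind test, including some where the right answer is "undetermined".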